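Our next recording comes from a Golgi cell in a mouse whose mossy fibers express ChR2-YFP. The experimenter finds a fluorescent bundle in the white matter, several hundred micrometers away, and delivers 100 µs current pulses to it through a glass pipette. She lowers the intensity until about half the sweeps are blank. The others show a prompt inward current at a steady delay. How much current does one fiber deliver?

Most of you would average the successful sweeps, and here you would be right. That average can mislead when a brief, weak flash falls directly on a terminal, where slow depolarization is thought to release only about one vesicle. Reports of that effect are mixed, so check with an energy series whenever you stimulate that way. But this experimenter used an electrode, which sends a full spike into a resting terminal. The opsin plays no part. Confirm as usual that slightly more current leaves success size unchanged, and report the mean success amplitude.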